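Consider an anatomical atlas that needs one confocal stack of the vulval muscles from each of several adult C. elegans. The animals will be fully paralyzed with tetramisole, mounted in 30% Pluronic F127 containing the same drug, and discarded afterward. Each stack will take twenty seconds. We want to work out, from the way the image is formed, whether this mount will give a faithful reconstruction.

A stack is assembled from slices recorded at different times. If a structure travels at speed v during an acquisition lasting t, it moves a distance of about d = v × t. The reconstruction is faithful when d is small compared with the finest feature of interest.

For an unanesthetized adult, v comes mainly from crawling, which continues in set F127 at roughly 100 µm per five seconds. Twenty seconds would allow a few hundred microns of travel. Such animals need to be flattened in the gel with 30 µm spacers, which lowers mid-body and tail motion to 1–2 µm per five seconds while leaving the nose mobile.

These adults, however, are fully paralyzed, and the drug in the gel keeps them so. Crawling therefore drops out of v, and the gel does not have to restrain anything. The atlas also requires neither recovery nor normal activity, so there is no call to replace the anesthetic with compression. The ordinary procedure follows.

1. Paralyze the adults with the lab's usual tetramisole treatment, and wait until movement stops.

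2. Keep the 30% w/v F127 containing the drug liquid at 4°C.

3. Transfer the worms to a slide, add the cold solution, and lower a coverslip in the usual way.

4. Let the gel set at room temperature, and locate the vulval muscles.

5. Take a brief time-lapse, since labs differ in how still they find worms in F127 mounts. This gives d directly over twenty seconds, for comparison with the finest muscle detail the atlas must show.

6. Collect one stack from each animal, and discard the slide.

The anesthetic has already removed the movement that spacers would address. Go ahead with the tetramisole mount as planned.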